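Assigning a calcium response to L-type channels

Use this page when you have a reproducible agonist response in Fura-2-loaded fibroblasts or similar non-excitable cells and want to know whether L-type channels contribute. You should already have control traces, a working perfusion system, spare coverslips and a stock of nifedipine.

1. Depolarise with about 50 mM KCl, removing equal NaCl, and then give agonist. Cells that answer only to agonist probably lack functional L-type channels, so turn to store-operated or TRP entry.

2. Never pretreat off the rig. Even 1 µM nifedipine can trigger its own Ca²⁺ signal, and an unseen baseline shift or loss of stored Ca²⁺ can pass for inhibition. How widely this occurs is uncertain.

3. Acquire two minutes in plain buffer on a fresh coverslip, then keep acquiring through five to ten minutes of 1 µM nifedipine, so that transients are caught. Repeat with vehicle. Shield the reservoir and expose briefly every 5–10 seconds, because ultraviolet light destroys the drug.

4. Subtract each cell's mean pre-drug 340/380 ratio from its trace. If the increase exceeds vehicle and noise, screen a structurally different blocker, since arithmetic cannot reverse changed signalling.

5. If nothing moves, add agonist without removing the drug and compare with same-day vehicle coverslips. Credit L-type channels only if the blocker reduces both the potassium and agonist responses.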